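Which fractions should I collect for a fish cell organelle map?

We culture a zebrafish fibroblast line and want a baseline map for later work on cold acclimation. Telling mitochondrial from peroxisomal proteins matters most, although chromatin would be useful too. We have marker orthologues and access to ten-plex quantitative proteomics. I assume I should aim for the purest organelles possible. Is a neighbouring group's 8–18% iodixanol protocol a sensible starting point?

Profiling assigns a protein by the shape of its distribution across fractions, so organelles need only distribute differently and reproducibly. Every fraction can be a mixture.

Your neighbours' gradient sorts by density, which may scarcely distinguish your main pair. Pelleting speed depends on diameter² × (particle density − medium density), so a mitochondrion twice as wide as a peroxisome sediments about four times faster, other things being equal. That is probably why finely graded spins can resolve them better.

Start by homogenising gently in detergent-free isotonic sucrose, and discard the unbroken cells that pellet at 200 × g. Spin the remainder nine times at progressively greater force, saving each pellet and reaching about 120,000 × g. The leftover liquid is your tenth sample. Distinguishing chromatin from other nuclear proteins requires a separate preparation, so budget an extra channel if you want that.

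Before labelling, blot a pilot for something like PMP70 and citrate synthase. The evidence is thin, reports disagree, and fish cells may behave differently from human ones. Gradients certainly can work, since mouse liver peroxisomes settle at a clearly higher density than mitochondria when pelleting precedes heavier iodixanol.

Next, label all fractions of a replicate within one multiplex and divide each protein's intensities by their total. View several principal components, because Golgi and plasma membrane might part only around the fourth.

To score a pair, use complete profiles and compute B/W₁ and B/W₂. Here B is the mean Euclidean distance between the marker sets, and each W is the mean distance within one set. Scores close to one indicate overlap. The usual suspects are lysosome/mitochondrion, peroxisome/endoplasmic reticulum and reticulum/plasma membrane, and endosomes can also shadow peroxisomes.

Finally, pool classes that remain unresolved, classify, and inspect cross-validated marker F1 scores. Confidently placing around 35–40% of proteins is a realistic expectation.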